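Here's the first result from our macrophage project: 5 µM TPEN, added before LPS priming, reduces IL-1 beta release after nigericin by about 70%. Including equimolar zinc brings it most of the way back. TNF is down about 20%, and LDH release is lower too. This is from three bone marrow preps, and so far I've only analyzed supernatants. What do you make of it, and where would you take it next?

This looks like a real effect of metal chelation, and my best bet is reduced inflammasome activation. The small TNF change suggests that priming is largely intact, while lower LDH fits less pyroptosis and argues against simple toxicity. However, TPEN was present during priming, and pro-IL-1 beta or NLRP3 could fall more than TNF does.

I'd do a timing experiment next, comparing your current schedule with TPEN added after priming, 15 to 30 minutes before nigericin. Include vehicle, zinc rescue and TPEN without nigericin, with MCC950 as a positive control for inhibition. Blot lysates for pro-IL-1 beta, NLRP3 and gasdermin D, and supernatants for cleaved caspase-1 and mature IL-1 beta. If you saved the original cells, blot those first.

The metal is still an open question. In air, TPEN can strip tightly bound Cu(I) by trapping it as Cu(II), and equimolar zinc blocks that too, so you'd expect rescue either way. Add the permeant Cu(I)-selective chelator PSP-2 (titrate around 10 µM, checking viability), with and without equimolar Cu(I). Inhibition by only the unloaded form implicates copper. No inhibition, despite copper loss by ICP-MS, makes zinc more plausible.

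In the timing experiment, less precursor with little effect of late TPEN would point to priming. If late TPEN works, look at ASC specks. Fewer specks place the block at or before assembly, whereas normal specks point to caspase-1 or gasdermin D. An AIM2 or NLRC4 stimulus would then test whether it is specific to NLRP3.

Give each treatment its own maximum-lysis LDH control, since cells lost before a medium change can masquerade as protection. TPEN also binds iron and manganese, so confirm with zinc-depleted medium and add-back before calling this a zinc requirement.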